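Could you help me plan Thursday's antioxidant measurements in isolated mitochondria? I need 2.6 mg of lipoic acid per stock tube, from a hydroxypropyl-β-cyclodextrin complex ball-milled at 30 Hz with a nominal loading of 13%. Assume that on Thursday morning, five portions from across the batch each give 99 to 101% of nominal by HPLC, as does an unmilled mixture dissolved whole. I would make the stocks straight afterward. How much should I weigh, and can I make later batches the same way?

Weigh 20 mg per tube, which is 2.6 mg divided by 0.13. Milling this pair can leave a powder about a third below its intended content, and that causes underdosing when people rely on solid-state appearance alone. On your stated assumption, the batch has just shown full, uniform content against a sound control, so it has no such shortfall and needs no adjustment. Protect it from light and carry the same content check over to later batches. Keep your milling procedure, and make Thursday's stocks by nominal loading.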